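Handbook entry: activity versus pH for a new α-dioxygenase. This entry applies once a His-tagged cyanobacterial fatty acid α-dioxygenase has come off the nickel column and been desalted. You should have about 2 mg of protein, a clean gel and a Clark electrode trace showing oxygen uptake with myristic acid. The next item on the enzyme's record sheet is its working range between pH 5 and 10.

1. Leave the universal mixture on the shelf. Phosphate and some sulfonate buffers can strongly inhibit these enzymes. A mixture carries any inhibitor into every assay, and because inhibition can vary with pH, normalizing may leave a false peak.
2. Titrate separate 0.2 M stocks at 25 °C: sodium acetate for pH 5–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Use each at 0.1 M.
3. Record a reference rate in Tris at pH 7 with 2 mM myristic acid. Include 1% (v/v) Triton X-100, since detergent raises activity substantially.
4. Measure replicate initial rates across the range, running both Tris and glycine at pH 9 to separate buffer effects from pH effects.
5. Check pH before and after each reaction, because acetate at 6 and Tris at 7 buffer weakly.
6. Plot buffers separately so that jumps stay visible, and confirm any narrow optimum in a second buffer.
7. Before adopting phosphate, PIPES, HEPES or MOPS, add increasing amounts to the reference at matched pH and ionic strength. Reject any that lowers rates beyond replicate scatter. Few homologues have been examined, so check yours.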